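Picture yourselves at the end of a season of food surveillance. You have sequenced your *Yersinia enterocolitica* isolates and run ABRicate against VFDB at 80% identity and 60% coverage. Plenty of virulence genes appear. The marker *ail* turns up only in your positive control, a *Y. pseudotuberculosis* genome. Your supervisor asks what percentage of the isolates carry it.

That control belongs to another species. This screen can find its *ail*, along with other virulence genes, and still overlook every carrier among your isolates. The likely reason, although it has not been tested directly, is that the database's version differs too much from yours. So take a *Y. enterocolitica* genome known to carry *ail*, say biotype 4, and run it with the same settings. If it comes back blank, your negatives tell you nothing. Then annotate your assemblies and check the candidates against *Y. enterocolitica ail*. Until then, tell your supervisor that carriage is undetermined.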